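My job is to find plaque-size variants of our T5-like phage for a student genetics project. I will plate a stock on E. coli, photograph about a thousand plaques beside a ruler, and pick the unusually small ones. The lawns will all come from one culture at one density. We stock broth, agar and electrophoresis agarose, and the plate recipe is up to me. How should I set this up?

Uneven lawns are the obvious threat to a size screen, but a single culture at a single density takes care of that.

What I am really measuring is distance covered within a gel. A stiff gel probably curbs movement for everything in it, so differences get squeezed toward the limit of measurement, and the poorest spreaders may vanish altogether. Here those poor spreaders would be the very variants I want. If normal plaques were only a millimeter wide, I could miss the small ones and decide that the stock had none.

The agarose looks like the refined choice, but at 0.3% I should expect it to halve diameters and lose about a third of the plaques relative to agar. Ordinary 0.5–0.75% top agar also shrinks plaques and can cut counts severalfold. I will begin with 10 mL of 0.3% agar over a 1.5% base, and compare it with 0.2% and 0.5%, in duplicate, three times, to see where counts level off. Because size matters most here, I will use 0.2% if it sets reliably, giving it more than 30 minutes on a level bench and putting fewer plaques on each plate.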